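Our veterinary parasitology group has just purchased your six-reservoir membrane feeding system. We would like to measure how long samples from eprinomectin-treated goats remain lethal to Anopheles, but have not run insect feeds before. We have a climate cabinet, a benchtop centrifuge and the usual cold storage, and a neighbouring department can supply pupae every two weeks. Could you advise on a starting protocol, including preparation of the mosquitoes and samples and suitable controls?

I'd feed fresh blood from each goat before treatment and on days 1, 2, 4, 7, 14, 21 and 28, extending if mortality persists. Collect into lithium heparin and refrigerate for no more than 24 hours. With fortnightly pupae, however, freezing is usually more practical. Mosquitoes feed poorly on thawed whole blood, so spin at 1,500 g for 10 minutes, store plasma aliquots at minus 20°C or below, and mix about 70:30 with fresh, untreated red cells to match goat haematocrit. Choose one method throughout.

Don't feed plasma alone: it can raise or lower ivermectin's lethality depending on mosquito species, and eprinomectin may behave similarly. Check that reconstituted and fresh blood kill equally at the same partly lethal final concentration.

Hold mosquitoes at 27°C and 75% humidity on a 12-hour light cycle. Give 5% multivitamin syrup with 5% sucrose for 48 hours after emergence, then 10% sucrose. This may improve control survival, whereas longer supplementation may reduce drug susceptibility. Check against a sucrose-only group initially. Use females aged five to seven days, in three cups of 25 per sample, with only water for 12 hours beforehand.

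Feed through thinly stretched Parafilm at 37°C for 30 minutes in darkness. Keep only fully engorged females, restore sucrose and count deaths daily for ten days. Compare survival with controls at each sampling day, treating goats as your biological replicates.

Include pretreatment samples in every session, plus an eprinomectin-spiked positive control and matching solvent control, with DMSO at or below 0.1%. House untreated donor goats separately, rotate reservoir positions and wash thoroughly, since the drug sticks to plastic.

Use your first batch to practise with untreated blood, aiming for at least 70% engorgement and under 20% mortality during follow-up.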